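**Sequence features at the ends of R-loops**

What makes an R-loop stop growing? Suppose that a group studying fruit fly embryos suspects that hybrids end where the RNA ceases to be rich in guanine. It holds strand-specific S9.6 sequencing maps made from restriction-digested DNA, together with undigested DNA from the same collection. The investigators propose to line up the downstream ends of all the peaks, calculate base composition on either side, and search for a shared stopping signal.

Aligning these edges would mostly rediscover restriction sites. First remap the boundaries by digesting the uncut DNA with mung bean nuclease, 5 U per 100 µl, overnight at 37 °C. This removes the displaced strand and cleaves junctions while largely preserving hybrids. Do not substitute S1, whose misplaced edges would put the wrong sequences into the search. Purify, shear, immunoprecipitate and sequence by strand, then center the composition analysis on read-start pileups. Interpret fine spacing cautiously, because edges are averages across cells and evidence for near-nucleotide accuracy is thin. A synthetic junction provides a check.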